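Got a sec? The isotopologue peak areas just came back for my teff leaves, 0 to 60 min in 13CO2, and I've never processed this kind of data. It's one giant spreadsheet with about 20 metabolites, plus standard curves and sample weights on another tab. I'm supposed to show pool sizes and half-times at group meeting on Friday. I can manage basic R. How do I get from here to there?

Take aspartate through these steps first, then loop over the rest.

- Reshape with pivot_longer() and join the weights and times.
- Correct for natural abundance with IsoCorrectoR or accucor. Time zero should then be almost unlabelled.
- Sum each sample's isotopologues, convert with the standard curve, and scale by extract volume, dilution and weight to get nmol/g.
- Calculate the labelled fraction, f, as 1 minus M+0 over the sum.
- Fit nls(f ~ A*(1-exp(-k*time))), starting A near the plateau. The half-time is log(2)/k, and the active pool is A times the total.

Plot every fit. If a curve plateaus before your first labelled sample, or never does, report a bound on the half-time. Malate often has a slow second phase, so try adding a linear term. Even a flat malate plateau can include non-photosynthetic malate, so call that pool an upper bound. If you have several times within 0 to 20 s, fit lm(f_malate ~ f_aspartate) to those samples. Aspartate is nearly all active, so the prediction at f_aspartate = 1 estimates malate's active fraction. Compare it with A, since the gap varies and may be small.

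For Friday, show total pools, active pools and half-times with confidence intervals.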